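On a quick reading, I would have taken a missing hydrogenase band for a complex that failed to assemble. But the gel stain needs hydrogen, and even a major complex can stay invisible in an anaerobic chamber's few percent, then appear under the pure gas. Some forms probably just need more. A test run at one modest strength can turn "less responsive" into "absent".

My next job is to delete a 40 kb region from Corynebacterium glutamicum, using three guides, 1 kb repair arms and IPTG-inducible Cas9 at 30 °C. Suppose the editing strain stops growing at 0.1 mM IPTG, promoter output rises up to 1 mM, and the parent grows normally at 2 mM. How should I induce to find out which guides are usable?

Any dose that permits growth would judge all three guides near the bottom of the promoter's range, where a less responsive one might never register. Cas9 would be my hydrogen, and each guide a complex with its own requirement. I could end up discarding a usable guide.

Unlike a gel, my cells must stay alive, so I can't keep the input high throughout. However, Myxococcus xanthus survives several times its growth-arresting dose for one generation, and this can rescue unproductive guides, probably by supplying more Cas9. I can only suspect the same of my organism.

I'll grow the cells uninduced, wash them, give 0.25, 0.5 or 1 mM IPTG for one doubling, and plate without it. Uninduced and mildly induced cultures will run alongside. I'll record survival and PCR-confirmed deletions, take the best frequency that leaves enough colonies, and screen about 300 at that dose before dropping any guide.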